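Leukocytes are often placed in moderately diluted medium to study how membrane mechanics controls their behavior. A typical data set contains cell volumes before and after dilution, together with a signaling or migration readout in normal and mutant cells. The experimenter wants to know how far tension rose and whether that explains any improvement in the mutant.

1. Start by predicting no lasting rise if the area demand, (V/V₀)^(2/3) − 1, is well within the membrane reserve, roughly 100% in neutrophils. Folds apparently open at nearly constant tension, even when resting tension is low.

2. Compare tether forces in the same cells before and after dilution, alongside an isotonic sham. Reports conflict between labs, so each cell type needs this check.

3. Credit tension for a rescue only after measuring a change in it, because swelling also alters shape, curvature and cytoplasmic concentrations.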